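Anyone extracting RNA would assume that a DNA-removal column removes the DNA. With sputum, bacterial DNA gets through, probably inside tough cells that the lysis buffer leaves whole. Shaking with small ceramic beads beforehand allows the column to clear it.

Transporter researchers similarly trust reagents sold as membrane permeant. Yet an inward-facing site can escape modification, even with reagent in excess, until detergent opens the cell membrane. In each case, success seems to depend on how far the cells have been opened.

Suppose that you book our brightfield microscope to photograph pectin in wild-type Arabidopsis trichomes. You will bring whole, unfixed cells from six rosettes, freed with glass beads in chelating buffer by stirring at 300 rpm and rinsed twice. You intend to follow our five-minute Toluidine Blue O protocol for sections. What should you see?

That timing comes from material already sliced open. Applied to closed structures, such protocols tend to underreport, because the reagent arrives late or never. Your trichomes resemble the unbroken bacteria, and your dye the reagent waiting outside the membrane. Expect mostly clear or faint cells, which you could mistake for evidence that the chelator has stripped their pectin.

We advise more time, although the other cases call for beads or detergent. Vortexed trichomes mostly turn pink-purple in five minutes, probably through injury, but stirred ones reach that colour after an hour. Before your session, combine 20 µL each of suspension and 0.02% aqueous dye, cap the tube, and keep it dark at room temperature for 60 minutes. Bring a vortexed sample to confirm that the dye works.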